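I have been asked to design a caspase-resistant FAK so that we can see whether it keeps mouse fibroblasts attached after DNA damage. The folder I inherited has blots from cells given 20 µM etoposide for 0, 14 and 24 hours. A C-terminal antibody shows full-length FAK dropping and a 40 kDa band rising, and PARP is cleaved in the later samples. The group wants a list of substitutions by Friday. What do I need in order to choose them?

Blots like these arise in two ways. A protease can cut FAK, or damaged cells can transcribe FRNK from an internal promoter while losing FAK by another route. FRNK matches FAK from methionine 693 onward and runs near 40 kDa, so our antibody cannot tell me which happened. Cleaved PARP only tells me that caspases were active too. If this is FRNK, it will appear whichever mutant I express.

I will first mark the internal promoter and our epitope on the gene map, and pick a time when our band is strong.

The experiment that matters most is to treat fibroblasts that have no full-length FAK but keep the FRNK unit. I must read the allele description, since an upstream exon disruption is what I need. A band induced in those cells has no parent to be cut from. The substitutions wait for this answer.

Alongside it, I will add QVD-OPh to normal cells and verify that PARP cleavage stops. FRNK would persist. I will also give 0.2 µg/mL actinomycin D or 5 µg/mL cycloheximide with the etoposide. Either should suppress FRNK, but both can alter apoptosis, so that is only supporting evidence.

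Then I need RT-PCR for three targets. With FRNK induction, its unique noncoding first exon should rise, a FAK-only region should hold steady, and a shared region should increase. Shared primers alone would not identify the transcript. For confirmation, deleting the FRNK-specific noncoding region should remove the band and preserve FAK expression.

FAK's decline would still need its own explanation. I can look for protection by E64d and colocalization with LAMP2, though these only suggest lysosomal degradation, and E64d also inhibits calpains.

Many lines do not induce FRNK, and real cleavage does occur. If our band requires both FAK and caspases, I will map sites. On Friday I will propose these tests.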